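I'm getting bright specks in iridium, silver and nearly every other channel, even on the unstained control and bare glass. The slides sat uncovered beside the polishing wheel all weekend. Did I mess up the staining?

No, this is almost certainly dust from the polishing wheel. Staining can't explain specks on an unstained control and bare glass, and polishing debris can carry metals and rare earth abrasives that show up across many channels.

To confirm, look for grit under a microscope, then scan a small area of exposed glass and a fresh slide from a closed box with identical settings. If only the exposed glass has specks, you have your answer. If both do, ask the operator to check for chamber contamination or detector noise. Mention the dust before loading anything else, since loose particles can contaminate the instrument.

Try rescuing one slide with a gentle stream of clean nitrogen, followed if needed by two or three brief dips in fresh ultrapure water and covered air drying. Don't wipe or sonicate it. Rescan a new area, and clean the rest the same way if it helps.

For existing images, flag pixels that are bright in several unrelated or unused channels, expand that mask by a pixel or two, and exclude it from every channel. Single hot pixel filters will miss the larger grains. If the specks cover much of the tissue you need, or you are measuring trace silver, cut fresh sections and keep them in a closed box in another room.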